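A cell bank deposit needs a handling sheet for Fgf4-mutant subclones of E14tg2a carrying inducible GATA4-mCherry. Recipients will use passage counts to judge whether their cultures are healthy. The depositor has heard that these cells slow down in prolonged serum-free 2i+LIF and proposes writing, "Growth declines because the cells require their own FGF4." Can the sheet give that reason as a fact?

No. The slowdown is known from bench experience, but its cause is not. Prepare the sheet as follows.

1. State the observation directly: "These clones proliferate much more slowly during long-term serum-free 2i+LIF culture." Give no size or onset, because neither has a firm figure.
2. Present FGF4 loss only as a possibility. The mutants went through extra editing and subcloning that the parent did not, and either could be responsible.
3. Recommend fibronectin and N2B27 with 1 µM PD0325901, 3 µM CHIR99021, 10 ng/ml LIF and 10% fetal bovine serum. Call this workable, since it has not been shown superior. Growth in serum does not identify the cause.
4. Tell recipients to remove serum at least one day before experiments and to match its history in parental controls, because its effects may last longer.
5. Name the background and the G418 selection system, so that readers know what the experience covers.

Replace the proposed sentence with the observation, followed by "The cause is unknown; maintain with serum by default."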